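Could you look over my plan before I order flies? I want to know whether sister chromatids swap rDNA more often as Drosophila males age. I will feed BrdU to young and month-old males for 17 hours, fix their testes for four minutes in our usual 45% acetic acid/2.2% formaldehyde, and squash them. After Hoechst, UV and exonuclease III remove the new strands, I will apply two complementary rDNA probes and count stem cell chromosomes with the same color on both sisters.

Change the fixative first. Even four minutes in 45% acetic acid can produce signal without BrdU, probably because acid-induced breaks let the exonuclease digest either strand. Color on the wrong sister could then imitate or hide exchanges.

Fix for 4–5 minutes in 13% acetic acid/4% formaldehyde: 130 µL glacial acetic acid, 250 µL 16% formaldehyde and 620 µL water. This recipe rests on bench experience, so take testes without BrdU through every step. They should be essentially blank. If they are not, reduce the acid further before comparing ages.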